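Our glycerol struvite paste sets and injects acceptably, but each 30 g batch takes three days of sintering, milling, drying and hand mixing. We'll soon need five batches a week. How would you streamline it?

I'd stop making powder for each batch. Five batches is only 150 g of paste a week, so one 500 to 600 g powder lot should cover about a month, leaving just weighing and mixing on the day.

Sinter several crucibles in one overnight run, keeping your present schedule and bed depth. Mill in parallel jars at the usual fill, then sieve and pool the powder. Try about 150 g first, because changing jar size or loading shifts the particle size. Much finer powder can stiffen a glycerol paste and give the monohydrate, dittmarite, in place of struvite, probably by restricting water entry. Store the powder in sealed single-batch portions over desiccant. Grind the ammonium salt in bulk too, but keep it separate and avoid heating it, as the diammonium salt readily loses ammonia.

If the drying follows wet milling, test whether a short dry grind works, since that removes a whole step and coarser powder, around 13 µm, favours struvite. If it injects poorly, wet mill only about a quarter and blend that in. For anything still wet milled, filter or centrifuge off the liquid and dry overnight in shallow trays.

For mixing, borrow a dual asymmetric centrifugal mixer. Start with two or three 30 second bursts at about 2000 rpm, cooling between them. Without one, hand mixing is reasonable at this scale, or use a small planetary paddle mixer for a single weekly 150 g batch. Keep the glycerol tightly closed, because absorbed water shortens shelf life.

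Weekly mixing depends on the paste keeping, so put some capped syringes in foil pouches with desiccant now and test them at one, two and four weeks for separation, extrusion and setting. Change one step at a time, and check each powder lot against a retained good one by XRD, particle size, extrusion force, setting time and wet strength.

If your five batches must be independent replicates, spread them across at least three powder lots. I'd only buy in powder or outsource milling if equipment time remains the bottleneck, and then trial 50 g before committing.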